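Immunofluorescence is used to establish where in a cell a protein resides. For METTL3, one validated antibody shows the nuclear pool and largely omits the cytoplasmic one, although it detects both once they are unfolded on a blot. Folding or binding partners may conceal its site in the cytoplasm.

In vaccine screening, the obstruction has been identified. Cells carrying abundant HIV envelope protein can barely stain with an antibody to its receptor-binding site, because an adjacent sugar chain is in the way. Both antibodies are specific, but neither finds every copy of its target.

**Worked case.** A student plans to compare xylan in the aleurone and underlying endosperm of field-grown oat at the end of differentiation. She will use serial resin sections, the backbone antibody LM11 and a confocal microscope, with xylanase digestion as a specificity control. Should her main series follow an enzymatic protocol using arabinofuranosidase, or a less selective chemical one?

She is comparing compartments with one probe, and whichever conceals the site most will appear poorest. The aleurone, like the nucleus, stains readily. The next three or four layers resemble the cytoplasm, remaining nearly blank although the target is there. Her xylanase control tests only the signal she can see, so she could report a xylan-free zone that does not exist.

Arabinose is the obvious counterpart of the shielding sugar, but here removing the sugar is insufficient. Those layers label strongly after NaOH, probably because it removes acetyl groups.

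She should therefore use the chemical protocol. Sections are swollen in 2 M urea for 30 minutes, washed in PBS and treated with NaOH, beginning with 0.1 M for 30–60 minutes at room temperature. Strength and time are adjusted to the mildest combination at which labeling levels off and sections stay attached. After washing to neutrality, blocking and labeling, she should compare them with enzyme-only neighbors at identical settings before interpreting any dark region.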